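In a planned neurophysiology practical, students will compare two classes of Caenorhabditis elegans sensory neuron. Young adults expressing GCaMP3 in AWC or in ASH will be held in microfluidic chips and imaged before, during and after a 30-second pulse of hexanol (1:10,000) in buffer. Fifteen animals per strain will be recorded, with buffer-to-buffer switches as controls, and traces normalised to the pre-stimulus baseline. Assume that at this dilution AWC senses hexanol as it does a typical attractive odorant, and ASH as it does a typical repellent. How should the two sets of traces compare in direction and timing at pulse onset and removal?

The two sets of traces should move in broadly opposite directions. AWC fluorescence should fall below baseline when hexanol arrives, stay low during the pulse, and then rise sharply above baseline within seconds of removal before recovering. ASH fluorescence should rise within seconds of onset, often adapt partly during the pulse, and return towards baseline after removal. Buffer-to-buffer controls should remain comparatively flat.

AWC is an odour-OFF neuron. It is tonically active in buffer, and attractive odorants lower cGMP signalling, closing cyclic nucleotide-gated channels and reducing calcium. Removing the odour releases this inhibition and produces a rebound. The initial dip is usually smaller than the rebound because GCaMP3 is already fairly dim at rest.

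ASH is a nociceptor excited by the arrival of repellents. Signalling through TRPV channels depolarises it and raises calcium. Some repellents also evoke a transient at removal, but the onset rise is what distinguishes it from AWC.

GCaMP3 itself binds calcium, so could it distort the comparison? Buffering can reduce peaks and slow their rise and decay, but it would not turn inhibition into excitation. The indicator responds within roughly a second, far less than the 30 seconds separating onset from removal, so both direction and timing remain readable.

Students should therefore see the main ASH peak at hexanol onset and the main AWC peak at its removal.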